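Dense surroundings can keep a reagent from its target, making the target seem scarce or unreactive.

When chromosome contacts are mapped in fixed tissue, the enzyme MboI cuts DNA poorly in thick slices, although a smaller nuclease succeeds. MboI possibly diffuses less freely through the tissue, and slices about 10 µm thick digest better.

Similarly, gold-tagged antibodies for electron microscopy can leave proteins in kidney basement membrane almost unlabelled while marking exposed cell surfaces well. The cross-linked matrix probably admits few of these large probes. Both reagents work on more open material.

**Worked case**

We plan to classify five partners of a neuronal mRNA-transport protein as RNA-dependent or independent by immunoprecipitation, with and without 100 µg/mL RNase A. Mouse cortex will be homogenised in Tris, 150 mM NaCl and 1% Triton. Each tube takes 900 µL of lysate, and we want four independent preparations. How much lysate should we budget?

The tube count depends on whether the enzyme can penetrate transport granules. Their packed proteins could hinder it as tissue and matrix appear to hinder those reagents. Eight tubes might then consistently mislabel RNA-bridged partners as independent.

This is only a suspicion in brain, but some cultured-cell mRNA particles resist that dose at 150 mM and yield in higher salt. Budget for digests at 150, 450 and 600 mM NaCl, each with an undigested control to reveal losses caused by salt itself. That means six tubes and 5.4 mL per preparation, or 24 tubes and 21.6 mL overall, plus inputs.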